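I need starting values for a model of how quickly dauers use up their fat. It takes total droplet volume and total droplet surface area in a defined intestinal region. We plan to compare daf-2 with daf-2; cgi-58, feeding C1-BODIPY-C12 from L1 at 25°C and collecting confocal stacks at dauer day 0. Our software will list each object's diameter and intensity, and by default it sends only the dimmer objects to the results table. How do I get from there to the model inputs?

Inputs taken from the default table would understate both the starting reserve and the surface available for fat breakdown. Such a filter is useful when the bright objects are gut granules. In newly formed daf-2 dauers labelled your way, they are predominantly lipid droplets. Any large droplets lost would matter especially, since one sphere of 2 µm diameter holds as much as eight of 1 µm. Because cgi-58 mutants have enlarged droplets, the filter could also distort the difference between your strains.

1. Start both strains as synchronized L1s on dye plates, since they will not feed as dauers, and image them 48 hours later. Droplet size declines after about 32 hours, so a timing mismatch would enter your model as a strain difference.

2. Acquire unsaturated stacks of the same region with fixed settings.

3. Switch off the upper intensity filter. Keep a lower threshold to remove background, and separate touching objects. This step matters most, because no later fitting can recover the omitted droplets.

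4. For each roughly spherical droplet of diameter d, calculate volume as πd³/6 and surface area as πd². Sum each quantity within a worm, then average across worms of each strain.

5. Confirm the size difference between strains in siblings fixed and stained with BODIPY or Oil Red O. If the identity of any bright objects is in doubt, image a glo-4 version of that strain at the same stage with the same dye and settings. It lacks gut granules, so persistence of the pattern shows that they add little.

6. Repeat that glo-4 comparison at each later age if you use live images to test the model's predictions, because the droplet assignment is unproven in older dauers.

Initialize the model with the day 0 totals, bright droplets included.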